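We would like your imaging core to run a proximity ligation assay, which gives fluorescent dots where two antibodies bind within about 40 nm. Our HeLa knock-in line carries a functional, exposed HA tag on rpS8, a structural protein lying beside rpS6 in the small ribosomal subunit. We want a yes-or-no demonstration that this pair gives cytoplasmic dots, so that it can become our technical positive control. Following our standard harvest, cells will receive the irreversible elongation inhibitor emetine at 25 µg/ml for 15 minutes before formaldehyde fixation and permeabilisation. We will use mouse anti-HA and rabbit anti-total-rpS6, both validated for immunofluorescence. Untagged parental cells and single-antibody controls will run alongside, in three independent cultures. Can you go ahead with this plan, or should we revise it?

They want a pair that reliably gives cytoplasmic dots, so I need to ask whether it could fail, or appear to succeed for a reason that would spoil it as a control.

Distance looks comfortable. The small subunit is only about 25 nm across, and these proteins are neighbours. The tag is exposed and functional, both antibodies work in immunofluorescence, and mouse and rabbit primaries suit the usual probes. One antibody might obstruct the other on some ribosomes, but with millions per cell, only a tiny fraction needs to bind both.

Does emetine change anything? It stalls elongation and keeps ribosomes on mRNA. That could matter if the signal depended on active translation or on subunits joining, but both proteins belong to the same subunit whether it is free, translating or stalled. Fifteen minutes without synthesis will not deplete such long-lived proteins. Emetine may alter rpS6 phosphorylation, but the antibody recognises total protein. I see no reason to change their harvest.

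What would give dots if the intended pair were not being detected? Anti-HA might bind something else near the abundant rpS6, but that would also occur in parental cells. Probe sticking or cross-reaction should appear in the single-antibody controls. Dots could also come from rpS8 on one ribosome and rpS6 on its neighbour, especially in stabilised polysomes. Nothing in the design distinguishes that from a pair within one subunit. Still, both are real proximity between the intended antigens, and both demonstrate that binding, ligation and amplification worked. They are making no structural claim, so the ambiguity costs nothing.

Abundance might make dots merge, which would matter for counting, but strong tag-dependent cytoplasmic signal would still answer their yes-or-no question. Three independent cultures are enough to show that it repeats.

I am quite confident that the knock-in cells will give plentiful cytoplasmic signal, well above the controls. I will tell them that we can run the plan as written.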